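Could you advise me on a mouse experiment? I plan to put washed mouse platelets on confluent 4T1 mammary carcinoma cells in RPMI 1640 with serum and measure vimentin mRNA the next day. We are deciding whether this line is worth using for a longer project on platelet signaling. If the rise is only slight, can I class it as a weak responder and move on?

A fold change like this comes from the cells, the platelets and the medium together, so a slight rise may understate what the cells can do. In human TE11A carcinoma cells in serum-containing DMEM, 2 mM EGTA strengthens vimentin mRNA induction by washed human platelets, while more than 3 mM almost abolishes it. That gain isn't established for mouse platelets, 4T1 or RPMI, so try it as a comparison.

Don't copy the dose. EGTA binds calcium about one to one, and 2 mM roughly matches DMEM's 1.8 mM. RPMI contains only about 0.4 mM before serum, so the same dose would be an excess. Match your complete medium's calcium as a starting point to adjust.

On one plate, set up replicates of untreated cells, EGTA alone, platelets alone, and both, using one platelet batch. Change the medium, add the EGTA, and follow immediately with platelets. Rinse and collect RNA at 18–20 hours.

Adopt EGTA if induction over the matching control improves beyond replicate scatter with the baseline unchanged. Otherwise, judge 4T1 in ordinary medium.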